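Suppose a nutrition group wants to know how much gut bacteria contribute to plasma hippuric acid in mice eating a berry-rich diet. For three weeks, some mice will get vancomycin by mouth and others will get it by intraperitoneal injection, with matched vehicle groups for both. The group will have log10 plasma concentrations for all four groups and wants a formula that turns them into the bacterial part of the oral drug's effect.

Test the injected mice's feces before subtracting their response from the oral one. The algebra shows why.

Let O and I be the mean log10 differences between each drug group and its own vehicle. Treat each as a bacterial part, B, plus a host part, H:

O = B(oral) + H(oral)

I = B(injected) + H(injected)

Even granting equal host parts, this gives:

O − I = B(oral) − B(injected)

The difference equals the desired quantity only when B(injected) is zero. If both bacterial terms are decreases, subtraction hides some of the oral decrease. Plasma supplies only the sums, so it cannot settle this. Repeated intraperitoneal vancomycin can lower hippuric acid in male rats, by an unidentified mechanism, which is reason to check in mice.

Assay feces from injected and vehicle mice for vancomycin before dosing and around day 7, ideally with 16S profiling. If drug or a community shift appears, try another route and verify it likewise. If neither appears, use O − I provisionally, retest at the end, and explore host causes. Without fecal measurements, report O and I separately.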